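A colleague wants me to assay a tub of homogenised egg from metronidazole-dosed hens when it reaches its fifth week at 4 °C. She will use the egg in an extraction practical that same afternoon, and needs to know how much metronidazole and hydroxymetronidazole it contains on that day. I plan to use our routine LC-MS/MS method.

Five weeks of chilling makes me pause, since a month typically removes over half the drug and about three quarters of its metabolite. If she wanted the levels at laying, the egg should have been frozen promptly at −20 °C and analysed within a month.

However, she needs the contents on the day of her practical. Whatever has disappeared by then is properly part of the answer, and there is nothing to correct. I will mix the tub, extract a portion that morning, and give her the measured concentrations with the date.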